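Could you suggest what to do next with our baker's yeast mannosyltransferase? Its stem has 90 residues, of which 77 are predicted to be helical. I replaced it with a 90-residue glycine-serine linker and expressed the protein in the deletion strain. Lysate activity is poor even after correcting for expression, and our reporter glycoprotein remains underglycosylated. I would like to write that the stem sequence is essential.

Hold that claim until you have tried a linker about half as long. Your swap changed geometry along with sequence, because each residue can span about 3.5 Å when extended but only 1.5 Å in a helix. A shorter replacement may keep the activity that yours lost.

1. Add linkers of 4 and 46 residues. The latter is your best prospect, from (1.5 × 77 helical residues ÷ 3.5) + 13 others. This only approximates maximum reach, and evidence for the half-length starting point is thin, so keep all three lengths.

2. Run them with wild type in the deletion strain. Score reporter glycosylation and activity per amount of enzyme, including clipped forms with a complete catalytic domain.

3. Check localization. Retention in the endoplasmic reticulum suggests a folding or trafficking fault that another length might cure.

4. Base your claim on the strongest construct. If it rescues fully, activity does not require the native sequence in your conditions. Otherwise, test neighboring lengths, single-helix deletions and a soluble stemless enzyme.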